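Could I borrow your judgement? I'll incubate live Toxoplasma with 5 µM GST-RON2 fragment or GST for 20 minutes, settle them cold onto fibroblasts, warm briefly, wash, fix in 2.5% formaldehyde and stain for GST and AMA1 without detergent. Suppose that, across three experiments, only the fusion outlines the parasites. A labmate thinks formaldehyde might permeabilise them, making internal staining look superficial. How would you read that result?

For this result to mislead you, the fusion would have to be somewhere other than the parasite surface while still producing an outline that GST alone does not. Your labmate's mechanism is possible in principle, since formaldehyde can make some membranes leaky, and omitting detergent doesn't guarantee that antibodies stay outside. The GST control wouldn't reveal that leakiness either.

The order of your steps largely answers the objection, though. The fusion meets the parasites while they are alive, and unbound protein is washed away before fixation. An intact plasma membrane excludes a protein of that size, so letting anti-GST in afterwards would reveal little, because there is no internal pool of fusion to find. Permeabilisation could matter for the AMA1 channel, since much of that protein is stored in micronemes. I would therefore avoid treating all the AMA1 signal as superficial, but that doesn't undermine the GST outline.

Working further back, the fusion could get inside before fixation, through endocytosis or into parasites already damaged during harvesting. To explain your result, that would have to happen in most of the stained parasites and concentrate the protein around their edges. Endocytosis should give internal puncta, while damaged parasites should be a minority with diffuse staining or an apical signal where the fusion reaches micronemal AMA1. Neither is a good explanation for a consistent rim in three experiments.

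I would read the result as binding of the RON2 fragment to the surface of live parasites, with the GST control showing that it depends on the RON2 portion. That fits binding to surface AMA1, although identifying AMA1 as the receptor would take AMA1 depletion or a binding-defective fragment. Fixation gives you no good reason to doubt the surface interpretation.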